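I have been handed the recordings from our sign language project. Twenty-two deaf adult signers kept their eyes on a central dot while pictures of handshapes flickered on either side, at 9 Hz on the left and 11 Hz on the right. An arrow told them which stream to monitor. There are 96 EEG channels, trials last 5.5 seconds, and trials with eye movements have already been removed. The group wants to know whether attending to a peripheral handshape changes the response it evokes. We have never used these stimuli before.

My first instinct is to take the electrodes with the largest response, pooling the cues to avoid circularity. But that assumes attention turns up a fixed pattern. A tag can peak contralaterally while its attention effect lies ipsilaterally, and I would then be testing the wrong hemisphere. Contralateral gain also occurs, and I have no evidence about which to expect here. I need to test the difference everywhere.

I will cut the first 0.5 seconds, then detrend and Fourier transform the remaining five, giving 45 and 55 full cycles. From each condition's complex trial coefficients F, I will get evoked power, |mean(F)|², and phase coherence, |mean(F/|F|)|, at all 96 channels. Subtracting unattended from attended gives four maps per person, one for each stream and measure.

Next I need electrode neighbours from our cap layout. I must check that they link across the midline, or a central effect could be split in two.

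I will compute paired t-values, keep those with p < .05, and sum adjacent values sharing a sign. Then I will randomly flip the signs of people's entire difference maps 5,000 times, repeating the clustering and saving the largest absolute sum each time. A single test would use the 95th percentile of those maxima. With four tests, I will require the 98.75th.

To compare measures, I will convert power to amplitude, average within clusters, and calculate (attended − unattended)/(attended + unattended). Each person's electrodes must come from the other 21, or selection will inflate the index.

Both tags are in the alpha band, and spontaneous alpha is stronger ipsilateral to the attended side, so I will check that any difference peaks narrowly against neighbouring bins. Last, I will plot attended, unattended and difference maps together. A displaced difference would suggest a changed topography, though it would not tell me the mechanism, exact boundaries or cortical source.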